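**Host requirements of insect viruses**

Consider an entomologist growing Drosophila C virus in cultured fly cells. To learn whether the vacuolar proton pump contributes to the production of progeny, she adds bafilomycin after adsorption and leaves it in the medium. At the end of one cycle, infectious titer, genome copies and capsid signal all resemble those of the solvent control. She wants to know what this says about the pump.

These measurements establish only that yield was unchanged under one schedule. Continuous exposure does not necessarily test each stage it covers, because an acidification inhibitor that seems harmless from the beginning can strongly suppress production when it arrives during rapid growth. Evidence for this behavior is limited, so it must be checked directly in fly cells.

The remedy is a time-of-addition series. Determine a synchronized growth curve, then introduce an identical dose into separate cultures after adsorption, ahead of the exponential phase, at its midpoint, at its close and on the plateau. Near the rise, keep intervals below a sixth of the cycle. Handle controls identically and collect all cultures at once.

Plot log10(treated/control) for titer and RNA against addition time. Zero indicates no effect, and −1 indicates a tenfold reduction. A dip marks a drug-sensitive window, although attributing it to acidity requires vesicle pH measurements and an unrelated inhibitor, such as ammonium chloride. Only a plot that stays near zero, with neutralization confirmed, justifies calling acidification dispensable.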